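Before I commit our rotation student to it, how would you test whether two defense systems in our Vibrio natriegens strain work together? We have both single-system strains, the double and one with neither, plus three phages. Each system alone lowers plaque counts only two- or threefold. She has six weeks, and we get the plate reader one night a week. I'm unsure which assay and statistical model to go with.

I'd use liquid infections across a range of phage doses as the screen, then confirm with phage yield. It's a reasonable six-week project. Independent two- or threefold effects predict only four- to ninefold together, so spot titers will reveal dramatic synergy but struggle with anything subtle.

Spend week one titering stocks, checking that uninfected strains grow alike and counting whole-plate plaques on all four. Then use four reader nights as independent replicates. Four strains, three phages and six tenfold MOIs from 0.0001 to 10 take 72 wells, leaving room for uninfected controls and blanks. Start exponential cultures at OD600 0.05 in LB with v2 salts at 30°C, read every five minutes and shuffle positions weekly. V. natriegens grows fast enough for loading delays to matter, so add phage last with a multichannel.

Summarize each curve as its area relative to the uninfected control, over a window that ends before resistant mutants regrow. Interpolate the MOI that halves that area. This is safer than testing synergy on raw areas, whose floor and ceiling can manufacture an interaction.

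For each phage, fit log10 of that MOI to system A, system B and their interaction, with night as a block. The interaction tests departure from multiplied individual effects, which is the definition of synergy I'd fix in advance. Report it as a fold change with a confidence interval, and apply Holm correction across the phages. The double merely beating both singles doesn't establish synergy.

Between reader nights, she can infect at MOI 0.01, sample at a fixed time before the control yield plateaus and titer on the strain with neither system. Include all three phages, since plaques can still form when each infection yields fewer progeny, and either system alone may be stronger than your counts suggest. Fit the same model to log titers from four to six separate days. This is also her fallback if the curves don't separate.

Expect to resolve roughly fivefold departures more readily than twofold ones. Before she starts, check that each system has the same copy number and promoter in the single and double strains.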